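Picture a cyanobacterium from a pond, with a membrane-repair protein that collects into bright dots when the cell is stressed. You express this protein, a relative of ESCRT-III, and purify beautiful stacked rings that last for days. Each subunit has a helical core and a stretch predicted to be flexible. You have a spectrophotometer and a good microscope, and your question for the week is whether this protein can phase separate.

Most of us would add PEG and salt to the stock and look. The trouble is that building a ring can fold up the very stretches that make droplets possible. Crowd the rings and you may get lumps, then wrongly answer no. A cell, meanwhile, may have chaperones supplying loose subunits.

So open the rings first. Raise urea gradually, watching particle size by light scattering and structure by circular dichroism. You will lose a little helix along with the rings. Stop as soon as they have dissociated, with the core still folded, because urea weakens droplets too. If the core gives way earlier, or if condensation needs oligomers, you need a different experiment.

Now remember this above all: urea goes in before the crowder, and it stays in. Call the premix's volume fraction f. Your other solution needs the final urea minus f times the premix urea, all divided by one minus f. Say you want 3 M. Take one part 96 µM protein in 4 M urea and two parts 2.5 M urea, 150 mM NaCl and 15% PEG 8000, with 20 mM HEPES at pH 7.6 throughout. Those final conditions suit one known protein, which is why you titrate yours.

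Set up four protein tubes: buffer, urea, PEG with salt, and everything together. After five minutes at room temperature, read turbidity at 350 nanometers. After fifteen, look by differential interference contrast. Believe the pictures, because lumps and rings scatter as well.

Have you merely denatured it? Try a mutant that cannot assemble, leaving urea out. If it makes droplets, freeing subunits is enough. Use that mutant to chart protein against salt, since urea probably shrinks the droplet region. Then watch for fusion, wetting or recovery after bleaching, because round things can be gels. You have now tested whether the protein can condense. Identifying those dots in the cell takes further work.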